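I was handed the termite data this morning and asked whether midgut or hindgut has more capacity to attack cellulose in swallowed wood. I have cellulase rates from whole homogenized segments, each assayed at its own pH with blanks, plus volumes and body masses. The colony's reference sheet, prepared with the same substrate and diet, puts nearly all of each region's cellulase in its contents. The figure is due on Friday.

Would grinding whole segments distort this ranking? It does when one region keeps a much larger share of its enzyme in the wall, away from the wood. According to the reference sheet, both regions here hold nearly everything in the lumen, so the homogenates represent what the food meets.

I'll use the existing rates. I'll multiply each by extract volume over assayed volume, divide by pooled body mass, and compare midgut with total hindgut within replicates. Friday's figure will show cellulase capacity per gram of termite.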